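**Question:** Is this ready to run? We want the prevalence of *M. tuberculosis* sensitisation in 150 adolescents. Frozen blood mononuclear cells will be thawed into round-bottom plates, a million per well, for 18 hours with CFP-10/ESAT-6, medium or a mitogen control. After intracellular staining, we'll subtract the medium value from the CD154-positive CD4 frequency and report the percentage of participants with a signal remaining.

**Best answer:** Nothing in the design shows what an unsensitised person looks like after stimulation. That matters for any readout with substantial background. Two wells with the same true frequency seldom give equal counts, so the stimulated one wins about half the time by chance. Any non-specific activation tilts things further.

Your medium and mitogen wells can't rule this out, and your prevalence could be far too high. Under these conditions CD154 can be widespread in adolescents negative by interferon-gamma release assay (IGRA), with no clear rise on conversion, while cytokines do rise. How much is noise and how much biology is unknown, and experience differs between labs.

So don't count people on subtracted CD154 alone. Add IFN-γ, TNF and IL-2, making CD4 cells with any of these your primary readout. Feed positive and total counts from paired wells into MIMOSA, a Bayesian mixture model, and require both a false discovery rate of at most 0.01 and at least threefold background. Expect that to miss some weak responders, especially recent converters. First confirm that the protocol distinguishes IGRA-positive from IGRA-negative adolescents in your community, ideally including samples from before and after conversion.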